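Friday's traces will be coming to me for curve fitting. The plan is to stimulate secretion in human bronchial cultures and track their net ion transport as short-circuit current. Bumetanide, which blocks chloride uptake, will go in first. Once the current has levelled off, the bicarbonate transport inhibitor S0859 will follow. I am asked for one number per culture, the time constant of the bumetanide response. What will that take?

I would be wary of fitting S0859 from addition, since it briefly lifts current in these cultures before lowering it. But my segment ends before S0859 goes in. Bumetanide gives no such transient in human bronchial cultures when the CFTR anion channel is blocked to expose one.

So I'll use the normal fit, I(t) = I∞ + A·exp(−t/τ), with plateau I∞, amplitude A and time constant τ. I'll run it from the end of mixing to just before the second drug, and report τ as an apparent value that includes drug access.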